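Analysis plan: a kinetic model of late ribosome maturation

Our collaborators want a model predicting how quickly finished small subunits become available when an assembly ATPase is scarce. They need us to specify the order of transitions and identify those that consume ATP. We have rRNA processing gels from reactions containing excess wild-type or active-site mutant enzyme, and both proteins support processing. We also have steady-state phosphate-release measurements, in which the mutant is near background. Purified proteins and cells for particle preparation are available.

The main decision is whether ATP cleavage can be omitted before RNA processing. Rescue does not justify omitting it. The mutant could split one ATP, allow processing and remain stuck with its products. A model treating it as a reusable, non-catalytic scaffold would then overpredict output when enzyme is scarce.

1. **Review the activity assay.** We will establish whether it could detect one product per enzyme, and whether retained phosphate would register at all.

2. **Prepare unreacted substrate.** We will enrich uncleaved pre-40S particles by depleting RPS26 and test adding it back, since ATP alone may stimulate only partly. Particles isolated through the mutant could already be mature.

3. **Compare nucleotides.** Each enzyme will receive buffer, 1 mM ATP or 1 mM AMP-PNP for one hour initially. We will calculate mature/(mature + precursor) and compare it with buffer. RNAs of nearly equal length will be shortened by oligonucleotide-directed RNase H digestion and resolved on denaturing gels.

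4. **Assign the trigger.** Stimulation by non-hydrolysable AMP-PNP will favour a scheme in which binding permits processing. A negative result will leave the order unresolved, because the analogue may not reproduce the ATP-bound state.

5. **Identify the bound nucleotide.** We will incubate mutant complexes with alpha-labelled ATP under single-turnover conditions, denature them and quantify total ADP against particles lacking added enzyme. Another free-phosphate measurement cannot substitute for this. If the mutant makes ADP, its scheme will retain a cleavage transition.

6. **Measure departure separately.** We will normalise particle-bound enzyme to a core ribosomal protein. Mutant accumulation on mature subunits will support a slow release transition.

7. **Build the model.** Rates will come from subsequent time courses, since endpoints cannot supply them. If the trigger remains unresolved, we will deliver predictions for both binding-triggered and single-cleavage schemes, stating that rescue suggests only that repeated turnover is unnecessary for processing.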